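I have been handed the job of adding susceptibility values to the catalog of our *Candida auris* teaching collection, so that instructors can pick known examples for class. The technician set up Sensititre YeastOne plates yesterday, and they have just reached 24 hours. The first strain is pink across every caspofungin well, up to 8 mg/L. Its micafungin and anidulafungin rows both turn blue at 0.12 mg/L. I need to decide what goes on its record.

Caspofungin never changes color, yet its two sister drugs look active. The dye tracks metabolism, and inhibited wild-type cells can keep that whole row pink, so entering ">8" could mislabel this strain. I will examine the well bottoms with a magnifying mirror and take the lowest concentration with about half the drug-free control's growth, whatever its color. That reading is off-label, so I will note it. Micafungin and anidulafungin stay on color. Either one above 0.25 mg/L would make me suspect an *FKS1* mutation, and neither is.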